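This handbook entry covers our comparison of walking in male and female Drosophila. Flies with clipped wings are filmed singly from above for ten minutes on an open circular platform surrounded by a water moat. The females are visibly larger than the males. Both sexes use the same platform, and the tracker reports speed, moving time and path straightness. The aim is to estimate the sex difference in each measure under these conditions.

1. Use the same platform for both sexes, without adjustment. In covered arenas, a low ceiling can alter female locomotion more than male locomotion, probably through body size, and so imitate a sex difference. This platform is open, so neither sex has a ceiling to contend with and no height pilot is needed.

2. Match age, rearing, clipping and recovery time, because each can affect walking independently of sex.

3. Light the platform evenly and alternate males and females through the session, so that lighting and time of day affect both alike.

4. Clean the surface between flies, because odours left by one animal may influence the next.

5. Inspect the tracks for lost frames and reflections from the water, which can create false movement. Apply the same exclusion rules to both sexes.

6. Calculate one value per fly for each measure, because each fly is a separate trial.

7. Compare the sexes directly and report the differences in means with confidence intervals. These can be read in the usual way, as sex differences in this assay.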